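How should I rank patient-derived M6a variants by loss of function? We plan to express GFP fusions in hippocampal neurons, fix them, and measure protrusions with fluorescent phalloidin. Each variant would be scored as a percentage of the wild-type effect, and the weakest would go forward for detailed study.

Change the channel you measure before building the ranking. Phalloidin misses the distal parts of M6a tubules in hippocampal neurons. A variant making short tubules could therefore resemble wild type, whose longer ones are only partly visible. DiI is no solution, since its labelling is also incomplete.

Use the GFP on your fusions. Set the baseline with a GFP membrane construct that does not produce tubules, and compare cells with similar expression and surface delivery. Record variants that fail to reach the surface separately. One workable score is the number of protrusions longer than 5 µm, giving percentage activity = 100 × (variant − control) / (wild type − control).

Because fixing can itself shorten or remove protrusions, image roughly 5–10 neurons per construct alive and relocate them after fixation. If counts or lengths decrease in any group by more than repeat tracing and normal motility explain, score every construct live. If you assess surface delivery by antibody, fix beforehand, as at least one anti-M6a antibody collapses living tubules.

Choose your follow-up variants from the GFP-based ranking.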